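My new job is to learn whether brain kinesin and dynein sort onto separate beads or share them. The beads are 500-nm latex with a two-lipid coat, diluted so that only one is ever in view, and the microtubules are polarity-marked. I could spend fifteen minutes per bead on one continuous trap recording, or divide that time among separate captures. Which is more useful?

Confusing one bead with another would be the usual fear, but at this dilution I can follow each by eye.

What bothers me is that a continuous record never redraws its initial conditions, so any blind spot lasts throughout and looks like reproducibility. I remember that plankton feeding modes inferred from RNA can flip with the reference database, probably through gaps in its coverage, which no resampling of reads reveals.

My blind spot would be the nine-tenths or so of the bead that is out of reach, and probably stays there while motors pull. I could report sorting when they actually share.

Separate captures, then. However many one-way stalls I collect, they describe the motors engaged in one orientation. After a few, I'll raise the bead, cut the trap briefly for a tumble, and retest on the same microtubule, counting each placement as one trial. True sorting predicts no reversals. If every bead has both, with plus-ward probability p, about 2p(1−p) should reverse on the first retest.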